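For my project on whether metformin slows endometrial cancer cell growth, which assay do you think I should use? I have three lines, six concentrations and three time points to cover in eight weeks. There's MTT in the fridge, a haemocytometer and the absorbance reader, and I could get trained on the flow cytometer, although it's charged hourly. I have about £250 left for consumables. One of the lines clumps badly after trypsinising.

I'd use crystal violet staining. It's well within budget, suits your reader and needs no trypsinising at readout. Metformin inhibits mitochondrial complex I, so MTT can shift independently of cell number.

Seed 2,000 to 4,000 cells per well in 96-well plates, straining the clumpy line first. Try 0.1 to 20 mM plus untreated controls, with separate plates for day zero, 24, 48 and 72 hours. Fix in methanol, stain with 0.1% crystal violet for 20 minutes, wash, dry, dissolve in 10% acetic acid and read at 590 nm. Run three independent repeats.

Keep glucose consistent, ideally near 5.5 mM, because high glucose blunts metformin's effect. If cells wash off, switch to sulforhodamine B. Save flow for one cell cycle experiment if money remains.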